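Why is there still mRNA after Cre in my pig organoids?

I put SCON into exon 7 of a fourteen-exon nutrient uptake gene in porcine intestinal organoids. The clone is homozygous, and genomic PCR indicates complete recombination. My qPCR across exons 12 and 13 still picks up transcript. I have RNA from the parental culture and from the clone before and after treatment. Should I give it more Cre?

Find out what that transcript contains first, because your primers detect broken and intact messages alike. Recombination leaves the cassette's splice donor in place, and it can connect to exon 8. The piece of exon 7 after the insert is then missing, potentially from just about every transcript. Some molecules can lose it even before Cre, while downstream qPCR looks fine.

Design an assay across the boundary between that piece and exon 8. Run it beside your current one on all three samples, reporting 100 × 2^(−ΔΔCt) as percent of parental expression. To identify the products, amplify from exon 6 to exons 8, 9 and 10, and sequence minor bands too.

If the piece disappears after Cre, and its absence causes a frameshift with an early stop, your residual signal is consistent with a null. Check the protein if you can. If its length is a multiple of three, an active protein may remain, and you should retarget to a frameshifting position.

This does not appear to affect every insertion, and how many it affects is unknown, so verify it in your organoids.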